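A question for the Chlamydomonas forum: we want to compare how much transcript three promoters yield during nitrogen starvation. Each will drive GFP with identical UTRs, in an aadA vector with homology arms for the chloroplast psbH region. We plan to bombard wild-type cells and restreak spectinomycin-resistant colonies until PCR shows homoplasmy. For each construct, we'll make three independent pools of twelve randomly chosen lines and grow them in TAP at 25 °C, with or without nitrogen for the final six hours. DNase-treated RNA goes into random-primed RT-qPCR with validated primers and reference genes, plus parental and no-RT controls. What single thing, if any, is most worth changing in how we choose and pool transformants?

My measurement is GFP RNA relative to reference transcripts, averaged over twelve lines. I need to know whether anything about those lines, apart from the promoter, could raise or lower that average.

With nuclear transformants I would worry about insertion position, silencing and a few high expressers dominating a pool. These constructs, however, enter the chloroplast genome by homologous recombination at one defined locus. Lines carrying the same construct should be nearly identical, so there is little reason to screen for expression or enlarge the pools. Picking bright colonies would actually bias the comparison.

Residual wild-type genomes could lower transgene dosage and imitate a weak promoter, but restreaking to homoplasmy deals with that. Any trace below PCR detection would barely affect dosage. The same screen excludes spontaneous spectinomycin-resistant mutants lacking the insert. An occasional rearrangement or bombardment-induced mutation is possible, but one silent line among twelve equally represented lines lowers the mean by only about eight percent. Unequal growth matters little when members express alike, and three independent pools would show an aberrant one as scatter.

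Nitrogen starvation can alter chloroplast genome abundance and RNA stability, but all three constructs share the host, locus, coding sequence and UTRs, so those effects should be common to them, and each has its nitrogen-replete comparison. Read-through from neighbouring genes could contribute GFP RNA, but it belongs to the shared insertion context and would not be changed by choosing different colonies. Contaminating DNA and nonspecific amplification are covered by DNase treatment and the no-RT and parental controls.

I see little risk that selection or pooling will distort the promoter comparison, so I would go ahead with three pools of twelve random homoplasmic lines as planned.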